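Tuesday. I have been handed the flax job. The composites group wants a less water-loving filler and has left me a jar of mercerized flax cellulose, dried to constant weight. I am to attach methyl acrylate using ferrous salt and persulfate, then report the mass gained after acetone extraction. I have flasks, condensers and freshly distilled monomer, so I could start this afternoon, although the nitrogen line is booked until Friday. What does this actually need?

It needs a day in water first. Drying probably shut the pores, so reacting today could give me almost no graft, and I would wrongly blame air. I will stir 0.5 g in 100 mL of water for 24 hours at room temperature, then react in that same water with equimolar iron and persulfate. Under a condenser in the hood, I should not need nitrogen. I cannot be sure how flax behaves, so I will run soaked and unsoaked portions in replicate and lengthen the soak until the gain stops rising.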